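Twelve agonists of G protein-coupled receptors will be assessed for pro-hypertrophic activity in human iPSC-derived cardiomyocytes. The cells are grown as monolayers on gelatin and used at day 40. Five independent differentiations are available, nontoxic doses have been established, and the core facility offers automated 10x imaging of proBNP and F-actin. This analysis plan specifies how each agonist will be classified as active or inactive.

The natural first choice is to image everything and confirm the hits. We will not do so, because both stains can miss agonists that raise natriuretic peptide transcripts two- to fivefold.

**Primary endpoint.** All twelve agonists will undergo NPPA and NPPB quantitative PCR after 24 serum-free hours. Controls will be vehicle, endothelin-1 (100 nM) and the moderate stimulus bryostatin-1 (10 nM).

**Calculation.** After averaging technical replicates, we will subtract the mean ACTB and 18S Cq from each target Cq, then subtract the matched vehicle value to obtain ΔΔCq. Means and confidence limits across differentiations will be converted using 2^−ΔΔCq.

**Classification.** Vehicle variability will determine the threshold, provisionally an unvalidated 1.5-fold. A reproducible rise above it in either gene indicates hypertrophy-associated signaling. Inactivity requires two responding positive controls and upper limits below threshold for both genes. Other outcomes trigger retesting.

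**Secondary endpoints.** Imaging is descriptive, and plate acceptance will not require enlargement. Evidence across lines is sparse, so we will pilot the controls in ours.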